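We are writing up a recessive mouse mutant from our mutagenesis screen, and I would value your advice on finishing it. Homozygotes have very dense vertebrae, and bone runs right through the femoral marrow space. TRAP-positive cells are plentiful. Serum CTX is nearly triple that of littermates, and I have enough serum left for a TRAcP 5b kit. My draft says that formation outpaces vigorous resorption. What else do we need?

You need a direct resorption assay before making that claim. CTX can be this high when osteoclasts hardly function, probably because the extra bone carries so many. The kit cannot reliably correct it, as the same mutation may hamper TRAP secretion.

Since bone occupies the marrow, grow spleen precursors from about six mice per genotype on bone slices with M-CSF and RANKL. Calculate resorbed area per osteoclast for each mouse. If osteoclasts form but the mutant/control confidence interval sits below a margin chosen beforehand from control variability, report failed resorption despite the serum.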